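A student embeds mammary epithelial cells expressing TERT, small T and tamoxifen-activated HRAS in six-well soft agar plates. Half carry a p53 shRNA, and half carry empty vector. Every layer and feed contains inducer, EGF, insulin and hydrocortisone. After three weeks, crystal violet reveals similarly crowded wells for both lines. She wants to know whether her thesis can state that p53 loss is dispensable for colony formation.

1. Is that statement justified?

It is premature. Uninterrupted supplements can support colonies despite intact p53, masking the knockdown's effect.

2. What should she change?

She should wash the cells and omit EGF, insulin and hydrocortisone from agar and overlay, restoring them on day 3. RAS stays induced throughout. Because this timing comes from one system, she should keep continuously supplemented wells alongside.

3. What outcome would show that p53 matters?

Sparse vector colonies beside plentiful knockdown colonies would show that p53 restricts colony formation after brief supplement deprivation.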